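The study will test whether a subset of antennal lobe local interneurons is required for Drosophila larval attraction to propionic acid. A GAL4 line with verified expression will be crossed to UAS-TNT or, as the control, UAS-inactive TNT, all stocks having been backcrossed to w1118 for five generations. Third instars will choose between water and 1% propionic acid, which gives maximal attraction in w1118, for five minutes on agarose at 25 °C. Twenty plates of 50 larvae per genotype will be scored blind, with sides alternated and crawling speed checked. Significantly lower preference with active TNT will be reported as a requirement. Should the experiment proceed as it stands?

A lower preference can be attributed to the interneurons only if nothing else about the active TNT larvae would produce it. Genetic background is an unlikely cause, since five backcrosses replace most unlinked variation and both groups inherit the same driver. Sluggish larvae could appear indifferent in a five-minute test, but the crawling measurement would expose that, while blinding and alternating sides cover scoring and arena bias.

The acid concentration affects mainly the interpretation of a negative result. A maximally attractive stimulus could conceal a contribution that matters near threshold, yet it would not manufacture a deficit. Because the proposed claim rests on reduced preference, a dilution series is unnecessary, provided the conclusion names the concentration tested.

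The two effector stocks are less easily treated as equivalent. Inactive TNT controls for GAL4 and for the burden of a foreign protein, but it cannot cleave synaptobrevin anywhere in the animal. UAS insertions can be weakly transcribed without a driver, depending on their genomic surroundings, and because the light chain is an enzyme, small amounts may impair transmission. Leakage in olfactory sensory neurons or downstream circuits could therefore reduce attraction in the active group alone while leaving crawling normal. Backcrossing would not remove this effect, which travels with the insertion, and verifying the GAL4 pattern would not reveal it. Such leakage is a risk, probably less likely than not, but it would yield exactly the result that is to be reported as a requirement.

The experiment should proceed with one addition: the same active UAS-TNT stock crossed to w1118, keeping the parental direction unchanged, and tested on twenty plates interleaved with the others. A requirement will be reported only if larvae carrying both driver and active TNT show significantly lower preference than both the inactive TNT group and these driverless larvae. With that comparison included, a deficit can be assigned to the targeted neurons with reasonable confidence.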